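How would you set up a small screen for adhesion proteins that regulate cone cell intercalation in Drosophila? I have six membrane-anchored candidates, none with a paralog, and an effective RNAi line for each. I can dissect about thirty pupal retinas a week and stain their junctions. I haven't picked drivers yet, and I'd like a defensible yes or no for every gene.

Best answer: Compensation by a related gene is the standard headache, but your candidates have no paralogs. Your harder problem is getting a trustworthy "no" from an event in which alternatives compete. Such events can depend on who has the advantage, and an across-the-board cut may leave that advantage where it was.

Here the alternatives are keeping the old cone cell contact and building a new one. A broad driver could let the usual contact prevail and hand you a false negative. Hibris knockdown shows this pattern, probably because junctions respond to relative adhesion, so suspect it for your six.

Drive each hairpin in small, marked clones, creating differences between neighbors. Once wild-type intercalation is over, map knockdown in the four cone cells and the two primary pigment cells enclosing them. Bin ommatidia by which pair is affected, and by one cell or both. In each bin, count retained old junctions, four-way vertices, completed exchanges and abnormal sorting. Compare with wild-type clusters in the same tissue and with uniform knockdown, and reserve "no" for genes that look normal across well-filled bins.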